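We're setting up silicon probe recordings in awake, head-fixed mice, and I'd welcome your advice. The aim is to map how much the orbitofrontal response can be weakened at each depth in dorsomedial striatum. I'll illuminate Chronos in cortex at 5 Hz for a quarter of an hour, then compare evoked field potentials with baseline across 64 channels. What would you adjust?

Switch to 60 Hz for five minutes, wait 14 minutes, and repeat. That strongly reduces this response in awake mice, although not necessarily at the synapse. A single 5 Hz or theta-burst session borrowed from slices barely moves it, for unexplained reasons, and I'd expect the same on your probe.

Related protocols do work in other awake pathways, and labs' findings differ, so check on your rig. Average channels within mice and compare changes against time-matched animals receiving just test pulses. Once you see a clear, sustained difference, map it by depth.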